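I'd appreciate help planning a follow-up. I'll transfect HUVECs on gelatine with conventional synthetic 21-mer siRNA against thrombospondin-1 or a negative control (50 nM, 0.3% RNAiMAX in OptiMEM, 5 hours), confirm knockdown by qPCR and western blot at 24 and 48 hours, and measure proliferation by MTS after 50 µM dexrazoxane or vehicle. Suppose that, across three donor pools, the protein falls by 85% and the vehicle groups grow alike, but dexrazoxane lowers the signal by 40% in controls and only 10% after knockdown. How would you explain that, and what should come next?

Consider what your cells go through. They spend five hours short of growth factors while taking up lipid and RNA, then recover in full medium as their thrombospondin-1 message disappears. If knockdown left them stalled or crowded, they could escape dexrazoxane simply because its inhibition of topoisomerase II matters most to dividing cells. Shrinking a 40% effect to 10% would take a substantial change in growth, though, and your vehicle groups grow alike. Both groups also experience the same transfection stress. The siRNA will be diluted as they divide, but silencing normally lasts several days, and any recovery of the protein would tend to weaken the protection.

Once the drug arrives, a cell that struggles to separate its chromosomes may stop dividing yet keep enlarging and reducing MTS. Signal and cell number can therefore diverge. To mimic your result, however, knockdown would have to raise the signal per cell by about half, and only under the drug. That is less likely than better growth.

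The cell also loads a guide strand that can repress unrelated messages through its seed sequence. This is plausible at 50 nM, and three donor pools would all share it. Still, it would have to cancel most of the drug response while sparing basal growth, whereas losing a known inhibitor of endothelial proliferation explains that pattern directly.

My reading is that thrombospondin-1 is needed for most of dexrazoxane's inhibition here, roughly three quarters of the MTS effect, probably because the drug increases its production or sensitises cells to it. The remainder could reflect residual protein or direct topoisomerase inhibition. Next, measure its mRNA and secreted protein after dexrazoxane, and repeat with an independent siRNA, checking knockdown at the assay endpoint and adding cell counts and EdU. Then add purified thrombospondin-1 to knockdown cells, with and without drug. Inhibition by the protein alone at the induced concentration would support a mediator role, while inhibition only with the drug would suggest sensitisation.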